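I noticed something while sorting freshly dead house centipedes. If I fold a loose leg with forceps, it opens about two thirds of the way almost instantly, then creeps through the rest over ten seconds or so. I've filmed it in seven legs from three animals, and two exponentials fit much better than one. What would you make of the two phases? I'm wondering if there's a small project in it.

That looks like viscoelastic recovery: an elastic structure, perhaps joint cuticle, drives the snap, while slowly recovering muscle or membrane gives the creep. Haemolymph could contribute too, since even a loose leg may retain fluid that bending pressurises. Two exponentials needn't mean two structures.

Yes, there's a project in it. First check that the creep persists with the leg clear of any surface, since a wet film can mimic it. Then try these:

- Hold the same bend for 1, 10 and 60 seconds, resting a few minutes between trials. Viscoelasticity predicts a larger slow fraction after longer holds.
- Puncture the leg away from the joint. An immediate change suggests fluid pressure matters.
- Isolate the joint by cutting across both adjoining segments, leaving the ends open. A surviving snap supports elasticity. If slitting the ventral membrane then stops it, that's probably the spring.
- Compare your fit with a power law or stretched exponential, which would suggest a spread of timescales.

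Keep the legs humid, track one joint and aim for eight to ten animals.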